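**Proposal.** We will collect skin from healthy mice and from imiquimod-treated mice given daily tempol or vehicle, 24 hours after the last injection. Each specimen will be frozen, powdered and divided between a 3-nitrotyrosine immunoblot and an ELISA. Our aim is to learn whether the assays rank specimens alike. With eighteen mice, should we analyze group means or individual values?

**Review.** Patchy inflammation is the obvious concern, but dividing a common powder gives both assays equivalent tissue. I also noticed the day-long wait after a short-acting treatment, during which an early effect can fade. Tempol lowers this signal within 30 minutes, and it returns to diseased levels by 24 hours, probably through turnover and fresh nitration. Confirming drug action would therefore require skin taken about 30 minutes after injection.

That rebound misleads only when the samples are used to judge the drug. You are judging two assays, and both receive whatever nitrated protein is present at freezing. Healthy and diseased skin supply the range. Keep the 24-hour harvest, plot the eighteen individual pairs, and report their rank correlation.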